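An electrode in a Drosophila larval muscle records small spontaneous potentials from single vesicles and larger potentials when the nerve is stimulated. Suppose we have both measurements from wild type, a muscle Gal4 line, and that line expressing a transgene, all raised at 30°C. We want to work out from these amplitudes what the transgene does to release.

Conventionally, a phenotype must differ from both controls, but this assumes that they share a baseline, which they may not.

Let quantal size be a and quantal content be n. With linear summation, EPSP = a × n, so n is mean EPSP divided by mean miniature amplitude.

The driver alone multiplies a by some factor d, roughly two-thirds at 30°C. Compensation preserves the EPSP, making content n/d, or about 1.5n. A transgene that abolishes compensation returns content to n. It therefore matches wild type despite having a real effect.

To isolate the transgene, divide its quantal size and content by the driver control's values, obtaining m and q. Its relative EPSP is then mq. For m < 1, full compensation requires q ≈ 1/m, partial compensation gives 1 < q < 1/m, and q ≤ 1 means none was added.

This reasoning presumes that compensation remains possible. Heat with receptor impairment can prevent it, so retest failures at 25°C with expression confirmed. Because d is thinly documented, measure it from your own driver and wild-type larvae.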